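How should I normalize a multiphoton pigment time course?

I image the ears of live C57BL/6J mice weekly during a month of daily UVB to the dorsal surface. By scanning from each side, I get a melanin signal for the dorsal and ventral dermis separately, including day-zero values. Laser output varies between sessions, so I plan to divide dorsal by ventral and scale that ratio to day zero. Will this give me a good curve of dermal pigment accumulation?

Best answer: The ventral dermis you are using to correct drift belongs to the ear being treated. With repeated one-sided UVB, its melanin can drop below normal while the two-face total changes little. Your curve would climb with ventral loss as well as dorsal gain. Scaling to day zero only removes the starting difference, so if the ventral signal halves, you still overstate the dorsal fold change twofold.

Correct drift with a stable external standard, and image matched sham-irradiated mice in every session. Integrate the dermal signal through depth per unit of skin area, excluding epidermis, and average within each mouse. At each time point, plot these with confidence intervals:

- Divide treated dorsal by sham dorsal for the local gain.
- Divide treated ventral by sham ventral for the shaded-side change.
- Divide the treated sum by the sham sum for net accumulation.

Only a rising sum supports overall accumulation. The ventral decline is known from just one laboratory, so let your second plot tell you whether and when it happens in your mice.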